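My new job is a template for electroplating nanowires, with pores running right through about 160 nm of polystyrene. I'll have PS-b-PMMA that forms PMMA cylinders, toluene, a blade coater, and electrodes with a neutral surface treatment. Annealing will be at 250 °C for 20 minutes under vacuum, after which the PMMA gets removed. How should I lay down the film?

Oxidation is the obvious fear at that temperature, but the vacuum deals with it.

What remains open is whether to deposit everything at once or in portions, and that may decide the structure. In a material that orders locally before it mixes over longer distances, each portion can take on the arrangement that suits its own thickness. Once formed, that arrangement is slow to undo.

For me, the portions would be blade coats. One 160 nm coat gives randomly oriented PMMA cylinders under this anneal, so many pores would never reach the electrode. Two 80 nm coats give vertical ones throughout, apparently because each layer orders before the boundary heals and the cylinders then join end to end.

I should therefore design around the thin layer and the join. First I'll confirm that an 80 nm coat stands upright on these electrodes. I'll start with 1–3 wt% in toluene, 15–35 mm/s and a gap near 50 µm, and tune until a second pass roughly doubles the thickness, showing that the first survives. Then I'll anneal the stack alongside a single 160 nm coat. On spare pieces, I'll infiltrate the PMMA with metal oxide and strip the polymer, and I'll plate only if the stack's cross-section shows unbroken columns.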